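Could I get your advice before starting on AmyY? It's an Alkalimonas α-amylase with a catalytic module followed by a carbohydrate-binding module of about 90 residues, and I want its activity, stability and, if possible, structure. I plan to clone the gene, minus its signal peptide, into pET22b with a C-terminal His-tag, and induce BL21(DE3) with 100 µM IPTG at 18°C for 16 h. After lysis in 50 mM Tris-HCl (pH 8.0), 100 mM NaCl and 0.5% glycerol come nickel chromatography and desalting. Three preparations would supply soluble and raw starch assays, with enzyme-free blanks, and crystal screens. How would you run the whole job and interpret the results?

The wrong answer I'd most want to rule out is describing the catalytic module as though it were the whole enzyme. Interdomain linkers can be cut in E. coli, and the fragment would still digest soluble starch while your blanks looked perfect. However, your tag follows the binding module, so a fragment lacking that module also lacks the tag and should wash through the nickel column. To dominate the preparation, it would have to bind without a tag or arise after purification. Both are unlikely with imidazole washes and fresh, cold protein, and a loss of roughly 10 kDa would be obvious on SDS-PAGE.

Cleavage has more opportunity during weeks in a crystal drop, although that would not undermine assays on fresh enzyme. If the module is missing from the density, run washed crystals on a gel, because a mobile module can be present but invisible.

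I'd go ahead as planned. Clone in frame with the tag and without a stop codon, using NdeI if you want cytoplasmic expression without the pelB leader. Lyse cold with EDTA-free protease inhibitors, wash with about 20 mM imidazole, elute with about 250 mM, and desalt promptly. Check each preparation on a gel and confirm the intact mass once.

Measure initial rates of reducing-sugar release across roughly pH 7 to 11, setting pH at the assay temperature, and test with and without added calcium. Keep raw starch mixed and below its gelatinization temperature. For stability, preincubate at each temperature or pH, then measure residual activity under one standard condition. For crystals, polish by size exclusion and start near 10 mg/mL.

You should most likely obtain full-length AmyY and can interpret its activity and stability accordingly. Attributing raw starch activity specifically to the binding module would need a deliberate deletion, which also makes a useful backup for crystallization.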